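To record sodium currents, an electrophysiologist must first separate cultured cells so that an electrode can seal onto one. In the engineered line BeHAPe, the customary pipetting and fresh medium raise blisters on the membrane that obstruct sealing. This fragility probably comes from an unintended mutation.

Similarly, cell biologists withdraw serum to reduce background before measuring receptor activity. Starvation can also deplete the cells' own growth factor, which probably explains why their self-stimulation vanishes, although added factor still works. In both cases, a preparatory step alters the cell under study.

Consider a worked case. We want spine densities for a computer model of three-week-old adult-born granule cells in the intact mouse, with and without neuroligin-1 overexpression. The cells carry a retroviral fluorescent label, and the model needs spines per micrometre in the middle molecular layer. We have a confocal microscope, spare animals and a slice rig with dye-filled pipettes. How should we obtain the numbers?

The rig offers bright images, but only after living cells have been cut out and manipulated, giving them the opportunity to respond. Slicing and filling correspond to pipetting or starvation, and a beautiful fill reassures as falsely as the response to added factor. The direction must be learned separately. Whereas sliced CA1 gains spines, young filled granule cells can show about 45% fewer, perhaps through retraction. The model would receive too few inputs.

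Take absolute densities from perfusion-fixed animals, matched for cell age and layer. Use the same bright marker in both groups, since dim labels also lower counts. Limited evidence suggests that filling reduces both groups proportionally, so filled cells can help check the overexpression-to-control ratio. Keep their densities out of the model's averages.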